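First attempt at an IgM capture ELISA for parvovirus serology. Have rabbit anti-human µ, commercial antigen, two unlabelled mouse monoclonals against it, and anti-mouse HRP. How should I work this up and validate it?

Start with a chequerboard titration, testing each monoclonal separately against strong positive, weak positive and negative sera.

1. Coat anti-µ at 1 to 5 µg/mL in carbonate, pH 9.6, overnight at 4°C. Block with 1% BSA.
2. Add serum (1:100), antigen (0.1 to 2 µg/mL), monoclonal (0.25 to 2 µg/mL) and conjugate (initially 1:10,000). Allow an hour each at 37°C, washing with PBS/0.05% Tween between steps, then develop with TMB.
3. Choose the conditions that best separate weak positives from negatives. For B19, check that your antigen is VP2 capsids, since conformational epitopes matter.
4. Omit each layer in turn. Signal without monoclonal usually means you need conjugate adsorbed against rabbit and human Ig. Adding 1% normal rabbit serum to diluents often helps. If a monoclonal gives signal without serum or antigen, check its isotype and prefer an IgG, since anti-human µ can bind mouse IgM.
5. Set a provisional cutoff at the mean plus three SD of about 100 negatives, with a 10% equivocal zone.
6. Compare against an established assay using a separate panel, ideally 50 positives and 100 negatives. Include past infection, rheumatoid factor, rubella, measles, EBV and CMV sera.
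7. Check precision over five days, aiming for CVs below 15%.

Run each serum with and without antigen to expose nonspecific binding, and freeze aliquots of a weak positive to calibrate every plate. If background persists, label the better monoclonal directly with HRP.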